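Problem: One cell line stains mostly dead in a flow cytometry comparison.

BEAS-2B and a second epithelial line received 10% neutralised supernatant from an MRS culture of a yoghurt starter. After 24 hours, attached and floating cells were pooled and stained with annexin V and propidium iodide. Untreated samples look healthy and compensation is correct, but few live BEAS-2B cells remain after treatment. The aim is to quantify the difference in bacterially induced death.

Likely cause: The dose may exceed what BEAS-2B can bear of MRS itself. Roughly 3% can halve its MTT signal in a day, whereas a tolerant line such as H69 needs roughly 30%. Adding a 10% broth tube can expose the trouble, but leaves too few survivors to measure further killing reliably.

Remedy: Treat both lines with sterile, pH-matched MRS in seven doubling dilutions, from 4% to 0.0625%, alongside identical supernatant dilutions. Keep the original density, medium and duration. Use counting beads to obtain live cell numbers, and express these as percentages of untreated.

Identify the highest broth dose that retains about 90% in each line. Be prepared for a fraction of 1% in BEAS-2B. Compare lines only at doses both withstand, dividing live counts in supernatant by live counts in matching broth. Graph both series too, since superimposed curves give no evidence of bacterial killing.

Limit: The MTT values are provisional and do not measure death directly. Let the cytometry titration determine your cutoff.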